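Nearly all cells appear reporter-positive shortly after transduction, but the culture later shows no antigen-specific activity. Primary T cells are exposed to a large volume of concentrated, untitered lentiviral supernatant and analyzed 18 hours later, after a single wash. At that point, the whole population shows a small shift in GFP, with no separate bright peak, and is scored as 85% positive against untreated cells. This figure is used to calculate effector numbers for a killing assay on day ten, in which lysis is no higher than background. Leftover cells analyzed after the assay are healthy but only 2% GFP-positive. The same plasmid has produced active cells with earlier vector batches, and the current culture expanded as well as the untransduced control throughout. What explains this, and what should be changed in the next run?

The early signal was almost certainly pseudotransduction. Concentrated supernatant carries GFP protein in particles and producer cell vesicles, which bind to or enter T cells and shift the whole population slightly. Expression from integrated vector takes about three days or more to develop fully. The real transduction rate was probably near 2%, so the assay received roughly fortyfold fewer effectors than intended, and a nominal 10:1 ratio was about 0.24:1.

Since the plasmid has worked before, the likeliest underlying fault is a vector batch with low functional titer. Poor T cell activation or transduction conditions come second. Loss of truly transduced cells is unlikely given the normal expansion and the absence of a bright peak.

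To separate these, titer the batch by serial dilution on 293T or Jurkat cells, alongside an earlier good batch if any remains. Read at 72 hours or later and calculate from wells that are about 2 to 20% positive. Concentrated stocks should generally reach 10 to 100 million transducing units per mL or more. If the titer is low, remake the vector with healthy producer cells and verified packaging plasmids, titer before and after concentration to locate losses, and freeze single-use aliquots. If it is good, check CD25 and cell enlargement at transduction to confirm activation.

For the next run, transduce 24 to 48 hours after CD3/CD28 stimulation at multiplicities of about 1, 3 and 10, keeping vector below roughly a tenth of the culture volume. Wash twice the next day. If efficiency remains low, try RetroNectin or spinoculation at about 800 to 1,000 g for 60 to 90 minutes at 32°C. A control well with a reverse transcriptase inhibitor will reveal any carried-over signal.

Measure GFP and surface receptor at days five to seven, and again within a day of the killing assay, using that last figure to calculate effectors. Below about 20% positive, enrich the cells or repeat the transduction first.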